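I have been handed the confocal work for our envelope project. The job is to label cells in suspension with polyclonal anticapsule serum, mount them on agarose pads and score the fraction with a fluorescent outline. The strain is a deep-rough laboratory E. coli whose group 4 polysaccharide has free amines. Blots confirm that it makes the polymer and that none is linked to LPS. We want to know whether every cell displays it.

I count several spins before anything reaches the microscope, and each could pull off capsule that has no LPS anchor. With live labeling, I might score stripped cells as nonproducers. Fixing at the mounting stage would be too late.

My instinct is to keep aldehydes away from an amine-bearing antigen. Yet those amines probably allow the layer to be cross-linked onto the cell, and a polyclonal serum can still recognize it afterward.

I will therefore collect the cells with one soft spin, skip rinsing, and take them up at 2 × 10^7/mL in 0.5% formalin in PBS. They will rotate overnight at room temperature. BSA must wait until the fixative is washed out, since it would use up formaldehyde. Then I can label and mount.

The support for this is narrow, so I will image live and fixed portions of independent cultures at identical settings, alongside polymer-negative cells and preimmune serum. Periplasmic polymer could also produce an outline, so I need to confirm that fixed cells exclude an antibody against a periplasmic protein.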